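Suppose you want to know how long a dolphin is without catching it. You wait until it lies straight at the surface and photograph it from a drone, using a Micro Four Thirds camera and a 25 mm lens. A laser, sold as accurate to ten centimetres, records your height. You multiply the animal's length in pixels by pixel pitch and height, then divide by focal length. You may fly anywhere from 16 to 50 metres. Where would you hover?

Most people choose sixteen, for the detail. But you multiplied by height, so you inherit its percentage error. Aircraft tilt, lasers misread water, and ten centimetres can effectively become thirty or forty. At sixteen metres that is about two percent, which swamps a couple of misplaced pixels. Start at forty-five and you can expect much the same average with a half to a third of the scatter.

Those figures have a narrow basis, so test your own aircraft. Calibrate the lens, correct for tilt, clean the height log, and hover repeatedly over a known length at several heights. Fit the relative standard deviation to CV² = (s/H)² + (kpH/(fL))² + c². H is height, p is pixel pitch, f is focal length and L is animal length, all in metres. You get k, the pixel error, by repeated marking. The fit supplies s, your real height error, and c, the variation that height cannot change.

The first term falls as you climb and the second rises, giving a minimum at H = √(Lfs/(kp)). Fly near there, within your permitted and tested range, and verify it on new flights.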